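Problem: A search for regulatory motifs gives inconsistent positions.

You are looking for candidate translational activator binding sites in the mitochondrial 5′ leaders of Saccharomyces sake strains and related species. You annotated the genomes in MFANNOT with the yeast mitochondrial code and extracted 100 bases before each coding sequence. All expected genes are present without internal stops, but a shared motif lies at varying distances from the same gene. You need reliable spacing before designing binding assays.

**Likely cause:** Your windows may be anchored to false starts. Code 3 allows MFANNOT to open genes at AUA in the AT-rich leader, turning part of that leader into apparent coding sequence.

**Remedy:** Regenerate the coordinates with `-g 4`. Join the exons and translate them separately with code 3, since the code 4 proteins misread CUN and AUA in Saccharomyces. Align your translations with curated homologs to confirm that each gene begins at the conserved AUG. Then cut new upstream windows and repeat the motif search before interpreting any remaining differences in spacing.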